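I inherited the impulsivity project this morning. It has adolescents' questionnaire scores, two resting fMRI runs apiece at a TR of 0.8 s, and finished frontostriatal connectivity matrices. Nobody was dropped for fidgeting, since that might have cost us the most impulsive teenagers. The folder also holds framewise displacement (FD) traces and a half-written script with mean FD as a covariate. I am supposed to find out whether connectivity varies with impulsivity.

Would that covariate distinguish a teenager who lurches twice from one who jiggles constantly? It might score them identically, although their connectivity could be affected differently. I need the traces' shape and timing too.

I'll take each run's mean, median, standard deviation, skewness and log maximum, fit a gamma for shape and log scale, and get three Hurst values from wfbmesti. With maximal overlap wavelets at this TR, I want the variance fraction in levels 4–6 and the log variance ratio of levels 1–3 to level 7. Then I'll average the runs, standardize, run principal component analysis and covary five scores.

Five is only a tentative starting point. I'll regress them from connectivity, try predicting the residuals from all twelve features with partial least squares, and add components until prediction is no better than under permutation.

Two runs may leave the timing features noisy, so I'll inspect split-half loadings. I'll also test impulsivity against features and components, and present both models. Shrinkage could partly mean I removed real impulsivity variance, while survival wouldn't rule out breathing or global signal.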